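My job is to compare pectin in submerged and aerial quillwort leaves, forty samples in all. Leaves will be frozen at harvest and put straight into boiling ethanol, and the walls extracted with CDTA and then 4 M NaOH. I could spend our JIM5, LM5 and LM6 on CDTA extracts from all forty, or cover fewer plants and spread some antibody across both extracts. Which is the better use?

Pectin breakdown by the leaves' own enzymes comes to mind first, but freezing and boiling ethanol should take care of that. I'm less comfortable that the first option buys replication by trusting a solvent on a plant for which I have no extraction data. How readily a polymer dissolves depends on the wall it comes from. If I sample the wrong fraction, extra replicates just give me a more precise underestimate.

For these leaves, any pectin that resists CDTA would go uncounted. I might call both leaf types poor in pectin, or mistake easier extraction from one for greater abundance. Spikemosses, which are fellow lycophytes, release their pectin epitopes mostly in NaOH. Since the mechanism is unknown, kinship gives me only a suspicion about quillworts, but it is easy to test.

I'll take the second option. Could I at least spare JIM5, as it favours partly esterified homogalacturonan and alkali removes esters? No, because it still detects that polymer in 4 M NaOH extracts of spikemoss. Neither that argument nor flowering-plant habit justifies dropping it.

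I'll start with a few samples of each leaf type and run every antibody on both extracts, borrowing LM19 to cover unesterified homogalacturonan. From unsaturated spots representing equal starting wall mass, I'll calculate NaOH signal over the sum of both signals. Each antibody stays on NaOH for the main run unless that share is consistently negligible.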